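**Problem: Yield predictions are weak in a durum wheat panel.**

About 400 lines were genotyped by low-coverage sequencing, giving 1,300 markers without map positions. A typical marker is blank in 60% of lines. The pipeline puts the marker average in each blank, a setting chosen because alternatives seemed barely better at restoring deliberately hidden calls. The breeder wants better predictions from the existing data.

**Possible cause:** The filling method was selected on genotype recovery. Median per-marker R² can sit near zero while imputation still improves prediction, perhaps because weak signals accumulate across markers. The benefit over averages tends to peak in sparse data, where recovery is poorest.

**Remedy:** Refill the whole panel by iterative random forest regression, excluding phenotypes and leaving values unrounded. Cross-validate the yield model on both matrices with the same repeated splits. Adopt whichever gives the higher correlation with held-out yield. Some traits gain nothing, so repeat this for each.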